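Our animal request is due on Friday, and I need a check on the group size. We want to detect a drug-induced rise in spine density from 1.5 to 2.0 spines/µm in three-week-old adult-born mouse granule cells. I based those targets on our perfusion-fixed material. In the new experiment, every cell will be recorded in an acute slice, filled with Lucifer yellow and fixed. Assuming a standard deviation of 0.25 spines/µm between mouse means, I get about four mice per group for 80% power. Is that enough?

Four is probably too few, because your effect size belongs to perfused tissue. Young granule cells filled in slices can show just over half the usual density, however bright they look. The reduction appears roughly proportional across groups, so the treatment ratio tends to survive while the absolute difference shrinks.

First, multiply both means by 0.56, giving 0.84 and 1.12 spines/µm. The rise is still one third, but the difference is now 0.28.

Next, for 80% power at a two-sided 5% level, use the approximation n = 16 × (standard deviation ÷ difference)². With your standard deviation, this gives about 13 mice per group. The scatter might shrink along with the means, but do not count on that before measuring it.

The multiplier is only a starting estimate with little evidence behind it. Values from 0.75 down to 0.4 would call for about 8 to 25 mice per group. Request a pilot with standardized slice timing, filling and fixation, then recalculate using your own filled-to-perfused ratio and standard deviation. Test the drug against filled vehicle controls only, without adding perfused animals to either group.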